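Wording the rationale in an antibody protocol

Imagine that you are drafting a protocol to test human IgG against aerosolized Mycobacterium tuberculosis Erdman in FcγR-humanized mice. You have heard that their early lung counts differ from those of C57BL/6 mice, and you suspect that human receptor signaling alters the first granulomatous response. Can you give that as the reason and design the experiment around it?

1. State the pattern as fact, because it is established. Untreated humanized mice have fewer lung bacteria than wild-type mice at two weeks and match them by four.

2. Offer receptor signaling only as a possibility. Microbiota or other colony differences could also be responsible, so build nothing on that mechanism.

3. Plan around the lower baseline, which can narrow the room for detecting protection whatever its origin. Use about 18 CFU, give 50 μg of antibody intraperitoneally on days −1 and 10, and count lung colonies around day 21, when protection is measurable.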